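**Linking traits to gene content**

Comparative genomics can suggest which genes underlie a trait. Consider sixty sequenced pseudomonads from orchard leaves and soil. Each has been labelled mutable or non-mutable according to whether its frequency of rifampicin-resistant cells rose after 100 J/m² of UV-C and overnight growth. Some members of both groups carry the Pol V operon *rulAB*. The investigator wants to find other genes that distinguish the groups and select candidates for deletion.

Verify the negative labels before comparing genomes. Sensitive strains, including those with several *rulAB* operons, can appear non-mutable at 100 J/m², probably because few mutants survive. The search could therefore identify genes for UV tolerance instead.

Reassay the collection at 0, 2, 5, 10, 20 and 100 J/m², recording survival before dark regrowth. Compute induction as median treated mutant frequency divided by median untreated frequency. Retain a negative label only if it holds at low doses with good survival. How often labels change is poorly known, so compare old and new assignments before choosing candidates.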